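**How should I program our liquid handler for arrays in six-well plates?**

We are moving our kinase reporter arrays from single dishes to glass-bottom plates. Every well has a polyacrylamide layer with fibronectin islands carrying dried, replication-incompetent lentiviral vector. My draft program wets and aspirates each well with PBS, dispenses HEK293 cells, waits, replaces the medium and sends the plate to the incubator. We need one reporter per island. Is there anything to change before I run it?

Delete both the PBS step and the medium replacement. Each is a rinse, and rinsing at this stage can put more of the wrong reporter on your islands. Left alone, the vector mostly remains on its spot. Aspirating and refilling may drag it, or barely attached cells carrying it, across the narrow gaps, in a well just as in a dish.

Have the robot slowly dispense cells in complete medium into the dry wells, aiming for about 40% confluence. Use plates printed that day and held on ice. Program a 30-minute pause at room temperature with shaking disabled, followed by a smooth transfer to 37 °C and 5% CO₂ with the seeding medium still in place. The polyacrylamide prevents leftover cells from colonising the gaps. Image two to three days later.

This default comes from one lab's unquantified observation, so check it on your hardware. Include vector-free islands, run your original program on a few wells of the same print, and score the fraction of cells that fluoresce on those islands. Restore a wash only if it lowers that fraction.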